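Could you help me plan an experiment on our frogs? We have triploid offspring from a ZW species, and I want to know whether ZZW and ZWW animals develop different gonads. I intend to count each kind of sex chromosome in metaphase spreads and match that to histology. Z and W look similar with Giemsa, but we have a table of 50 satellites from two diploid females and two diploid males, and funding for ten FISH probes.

Your comparison depends on identifying each chromosome correctly, so establish the markers in diploids first. Simply taking the most female-biased satellite is risky. Even with a huge excess of reads, it could be a variable autosomal cluster, and you would be counting autosomes as Ws. Ratios also hide W blocks when autosomal copies are plentiful, and they cannot detect differences in location.

1. Set aside at least five probes without regard to bias. Take satellites from related frogs' sex chromosomes, then those in a supercluster with ribosomal DNA, then tandem families of top and moderate abundance (about 0.1–0.25% of the genome).
2. Spend the rest on normalized female/male ratios of at least 2 or below 0.75, largest families first. Include those lacking male reads, and keep rare female-biased ones, which may be W-exclusive.
3. Map everything in several diploids per sex, ideally including the sequenced four. Compare arms, positions, site counts and brightness, using two colors to orient shared signals. This allocation has limited evidence behind it, and very similar chromosomes may yield nothing.
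4. Genotype the triploids with consistent markers only, then compare their histology.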